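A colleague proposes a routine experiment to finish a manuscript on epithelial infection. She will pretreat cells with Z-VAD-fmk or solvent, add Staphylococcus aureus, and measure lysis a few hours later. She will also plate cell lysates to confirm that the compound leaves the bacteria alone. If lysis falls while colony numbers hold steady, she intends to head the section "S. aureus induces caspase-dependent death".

The measurements are worth making, but they cannot support that heading. Besides caspases, Z-VAD-fmk inhibits staphopain A in purified form, and this S. aureus protease brings forward the death of infected epithelial cells. The drug has not been shown to inhibit it within cells, yet nothing in her design separates that possibility from caspase inhibition.

The plating control is the weak link. It tells her how many bacteria are alive, and nothing about whether their protease works. For one strain at least, removing staphopain A prevents most HeLa cell lysis at six hours while invasion and intracellular numbers look normal. A bacterial target could therefore produce exactly the pattern she hopes for.

To keep the stronger claim, she should try a drug-free infection of caspase-deficient cells and their normal counterparts, looking for better survival in the former. A blot of cleaved caspases would not fill the gap, because activation can accompany death without causing it.

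I recommend running the experiment and, if the drug protects, using the heading "S. aureus induces Z-VAD-fmk-sensitive death" until a requirement is shown independently.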